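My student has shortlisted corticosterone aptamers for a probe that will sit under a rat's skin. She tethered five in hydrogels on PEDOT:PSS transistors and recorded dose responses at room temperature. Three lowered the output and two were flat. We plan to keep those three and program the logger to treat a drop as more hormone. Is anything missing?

Retest all five before programming anything. Corticosterone is uncharged, so these devices detect the shape change that accompanies binding. Body heat can alter an aptamer's starting fold, making its signal appear, disappear or flip even though it still binds. Rezeroing cannot compensate. Titrate each at 21, 25, 30, 35, 37 and 39 °C in simulated interstitial fluid. Keep those that respond reliably, upward or downward, throughout the implant's temperature range. Fit the signed change against concentration, S = Smax·c/(K + c), and give the logger the direction and parameters measured at implant temperature.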